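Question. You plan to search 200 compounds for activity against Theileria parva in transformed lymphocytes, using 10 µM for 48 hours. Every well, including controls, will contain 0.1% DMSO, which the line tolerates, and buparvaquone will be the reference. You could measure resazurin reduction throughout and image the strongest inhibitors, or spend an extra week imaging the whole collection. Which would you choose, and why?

Model answer. Solvent toxicity is the obvious concern, but DMSO is matched at a tolerated level. More important is that the first design selects on an indirect consequence. Whenever detection requires something beyond the activity sought, real positives lacking that extra property disappear. Bacteria that survive ampicillin, for instance, can regrow in their original liquid medium yet form no colonies on rich agar, possibly because their walls are damaged.

Here a compound must both deplete the parasite and inhibit the lymphocyte to reach the microscope, so useful chemistry could be discarded unseen.

I would image everything. Parasite load can fall about as far as with buparvaquone while host growth continues unchanged for days, and a strong reference response doesn't validate resazurin for other mechanisms. Stain with DAPI and a parasite nuclear marker, and score at least 50 cells per condition in three experiments. Calculate reduction as 1 − (treated parasite nuclei per cell / vehicle parasite nuclei per cell), and select hits on that value, with a cutoff set from control variation.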